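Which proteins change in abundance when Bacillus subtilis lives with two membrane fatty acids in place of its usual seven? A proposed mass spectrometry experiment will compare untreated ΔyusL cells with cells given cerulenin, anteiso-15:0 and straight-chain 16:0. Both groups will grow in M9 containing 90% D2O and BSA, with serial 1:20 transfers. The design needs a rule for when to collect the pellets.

Begin with what a transfer does. Cells regrow twentyfold, so if all new lipid comes from the feed, the inherited fraction after n transfers is 1/20ⁿ. Setting n = 2 gives 0.25%.

A proteome, however, also records whatever adjustment the cells are undergoing, and the formula has no term for that. Under these conditions, the reported requirement for removing native chains and adjusting to the feed is five to eight transfers. Sampling at two risks attributing temporary protein changes to the simplified membrane.

The collection rule thus needs two measured quantities. The first is R, the amount of unsupplied native chains divided by total chains, obtained by GC/MS for the starter and each transfer. The second is T, the time needed to regrow to a fixed OD600 between 0.8 and 1.0. Choose the largest acceptable R beforehand.

The reasoning also assumes that cerulenin is working, so maintain a treated culture with no fatty acids. Growth there calls for titrating fresh inhibitor and restarting. Prepare medium for eight transfers, continue further if necessary, and collect pellets when R is within bounds and T has stopped drifting.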